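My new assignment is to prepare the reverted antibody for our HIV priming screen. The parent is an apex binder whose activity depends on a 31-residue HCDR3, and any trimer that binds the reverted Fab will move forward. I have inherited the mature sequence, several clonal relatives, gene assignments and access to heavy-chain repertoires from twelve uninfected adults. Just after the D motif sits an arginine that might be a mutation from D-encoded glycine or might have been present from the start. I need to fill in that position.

The usual move would be to build a lineage tree and choose arginine or glycine. But even a perfect tree describes one rearrangement in one person. Our recipients will have made their own junctions, and trimming, added nucleotides and the J contribution could favor something else entirely. Keeping arginine isn't a safe fallback either, because it might help trimers pass that would miss common precursors.

So I'll ask the twelve repertoires what usually occupies that position.

First I'll check their depth. Long-loop precursors can be rarer than one per million sequences, so I want many millions per person. Then I'll revert every clearly templated D and J residue.

My amino acid query will run from the D motif through the J-encoded end of HCDR3, with the spacing fixed and the end anchored. The arginine position becomes a wildcard. Wherever D is mutated, either the germline or the mature residue can match. The V-D junction stays unconstrained. I'll look at 31-residue loops first and take in other long loops if there are too few hits.

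Next I'll collapse each clonotype to one count per donor, so that an expanded clone can't swing the answer. For each of the twenty amino acids, frequency is its count at the wildcard divided by all matches. The most frequent goes into the Fab, even if I expect it to cost us every current binder. That is the decision I must stick to.

Before ordering, I'll verify that the winner appears in independent clonotypes and several donors, and still leads when any one donor is removed. Thin counts or a near tie get recorded as uncertain.

Support for all this comes from one position in one antibody, with no proof of better priming in people. My Fab may also retain mature residues elsewhere, so promising trimers will still need testing against varied natural junctions.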